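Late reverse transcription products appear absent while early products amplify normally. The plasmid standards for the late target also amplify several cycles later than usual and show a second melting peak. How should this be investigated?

Troubleshoot the late qPCR first. Its standards are abnormal, so you cannot yet conclude that the samples lack late products.

The likeliest cause is a deteriorated or wrongly diluted primer stock, giving poor amplification and primer dimers. Degraded or adsorbed standards come next, since less template both delays amplification and favors dimers. If the same plasmid dilutions work for the early target, the standards are probably fine. Also check for a changed cycling program or master mix.

On one plate, cross old and fresh primers with old and fresh tenfold plasmid dilutions, including no-template controls. Whichever replacement restores the usual Cq identifies the fault. Run the products on a 2 to 3% gel. A small band with a lower melting temperature, especially in the blanks, indicates primer dimer, while a larger extra band suggests mispriming.

If neither replacement helps, try fresh master mix, an annealing gradient from 56 to 66°C and primers at 100 to 400 nM. Failing that, redesign the primers. Aim for one peak and 90 to 110% efficiency, and dilute standards with carrier in low-binding tubes.

Then retest the samples neat and diluted tenfold, with a plasmid-spiked aliquot to check inhibition. If the spike amplifies normally and late products remain absent, measure first-transfer and intermediate products to locate the block.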